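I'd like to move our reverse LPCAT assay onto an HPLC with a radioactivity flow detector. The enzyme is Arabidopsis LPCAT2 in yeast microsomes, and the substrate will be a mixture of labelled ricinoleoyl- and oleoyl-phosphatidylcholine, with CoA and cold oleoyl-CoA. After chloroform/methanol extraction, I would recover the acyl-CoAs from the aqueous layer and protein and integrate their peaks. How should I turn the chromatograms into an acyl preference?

Analyse the chloroform layer too, and score each acyl group as acyl-CoA plus free acid. In these microsomes nearly all the ricinoleate released is recovered as free acid, cold trap notwithstanding, while oleate is mostly acyl-CoA. Your planned injection would therefore show the favoured substrate as a tiny peak, however good the detector.

Resolve and count the chloroform layer's free acids by thin-layer chromatography. Convert those counts and your HPLC peaks to nanomoles per reaction, add them, and subtract the corresponding empty-vector totals. Take the preference from the corrected sums.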